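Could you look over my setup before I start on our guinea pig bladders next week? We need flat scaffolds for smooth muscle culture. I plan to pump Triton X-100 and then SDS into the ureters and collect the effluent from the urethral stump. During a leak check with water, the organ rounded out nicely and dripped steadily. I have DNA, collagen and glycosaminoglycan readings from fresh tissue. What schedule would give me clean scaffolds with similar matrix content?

The rounding you saw means water is backing up behind the urethra. In rat bladders, such filling makes cell removal worse, leaving double or triple the DNA in a thinner wall that has lost much of its collagen and glycosaminoglycan. Fix that before tuning the schedule.

Freeze your organs at −80°C for at least 24 hours, thaw at room temperature, and slice off the apex. Connect both ureters and repeat your water check, enlarging the hole until the bladder stays slack.

For rats, the recipe uses 26-gauge needles and 3 ml/min, with 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and a final deionized water wash for 24 hours. These values are unproven in guinea pigs, so try a few organs first.

Compare your three assays, wall thickness and DAPI sections with fresh tissue, then settle on the briefest SDS step that eliminates nuclei. Judge DNA against 50 ng/mg dry weight, and check an extract for cytotoxicity before adding muscle cells.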